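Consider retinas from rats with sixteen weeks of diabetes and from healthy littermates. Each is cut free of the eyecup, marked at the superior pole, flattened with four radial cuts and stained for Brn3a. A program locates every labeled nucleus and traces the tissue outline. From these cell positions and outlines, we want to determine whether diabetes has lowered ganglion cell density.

Ganglion cells are sparsest at the edge, where dissection removes varying amounts of tissue. An intact retina of area A and mean density D holds DA cells. Removing an area fraction f of density d leaves A(D − fd) cells in area A(1 − f), so observed density is (D − fd)/(1 − f). Because d is below D, density rises while the total falls. Heavier trimming of diabetic retinas could therefore mask cell loss. The remedy is to exclude identical territory from every eye: close the cuts digitally, align the oriented outlines on the optic disc, intersect them, and divide each count within that intersection by its area.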